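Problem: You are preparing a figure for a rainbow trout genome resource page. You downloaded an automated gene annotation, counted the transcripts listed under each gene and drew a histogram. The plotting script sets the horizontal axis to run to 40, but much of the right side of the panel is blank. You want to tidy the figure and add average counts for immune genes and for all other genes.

Solution: Tabulate the unfiltered counts before adjusting the axis. An abrupt stop, especially with a pile-up, suggests that the pipeline limited the transcripts it kept. Ensembl's Atlantic salmon annotation (release 112) stops at ten, apparently for technical reasons, but trout needs its own check.

If you find a ceiling, end the axis there and label that bar "this many or more". Report each group's fraction at the ceiling, then exclude those genes from both averages, which now describe only genes below it. If the tail fades smoothly, keep every gene.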